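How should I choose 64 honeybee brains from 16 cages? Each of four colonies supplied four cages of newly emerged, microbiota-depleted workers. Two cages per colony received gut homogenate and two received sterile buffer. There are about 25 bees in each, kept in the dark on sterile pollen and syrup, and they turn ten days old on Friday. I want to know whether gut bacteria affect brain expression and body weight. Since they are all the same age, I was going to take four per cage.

Collect many more, and find out which are nurse-like and which are forager-like before committing. Caged workers separate by day eight, and a cage may contain no forager-like bees or more than half. State can be associated with about tenfold more brain genes than microbiota. Whichever treatment happens to get more foragers will also look lighter.

1. Randomly take perhaps twelve bees per cage. From the source hives, collect nurses with pollen-filled guts and returning pollen foragers as references.
2. Weigh bodies and guts. While removing brains, score the hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed).
3. Keep the brains and gutted bodies individually at −80°C. Do not wash or homogenize the bodies, because you need their cuticular hydrocarbons.
4. Extract each body in hexane for ten minutes, concentrate to about 100 µL, and run GC–MS with treatments balanced across runs.
5. Drop failed extractions, non-hydrocarbons, compounds always below 0.1%, and compounds present in under half the samples of every treatment. Divide each peak area by the total hydrocarbon area.
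6. Cluster with Euclidean distances and Ward's criterion, naming clusters by where the references land.
7. Check separation in a Bray–Curtis ordination, and confirm that forager-like bees average lower weights and gland scores. Keep an intermediate class if one appears.
8. Tabulate states by cage and treatment. Using all the randomly collected bees, test whether treatment affects state in a binomial mixed model, with cage nested in colony as random effects.
9. Follow a rule set beforehand: balance states across treatments, or use only the commoner state if the other is scarce. If treatment changes state, select randomly instead and report adjusted and unadjusted results.
10. Fit expression ~ treatment + state + batch with the same random effects, and handle weight likewise. Test the overlap between treatment genes and state genes with a hypergeometric test.

The gain from matching or adjusting is inferred and has not been tested directly. Fitting with and without state will show how much your conclusions depend on the adjustment.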